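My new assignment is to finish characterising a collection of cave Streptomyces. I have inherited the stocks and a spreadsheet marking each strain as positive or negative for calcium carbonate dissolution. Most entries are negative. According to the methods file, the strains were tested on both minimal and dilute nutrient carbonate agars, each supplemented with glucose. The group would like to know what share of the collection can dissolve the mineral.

Scores like these arise when someone spots a strain on cloudy agar and later looks for a transparent zone. Each entry therefore reflects the recipe as well as the organism. Presumably glucose went in to supply acid. That makes sense on dilute nutrient agar, where acid probably offsets ammonia from amino acids. On minimal medium, though, glucose can shut clearing down. With sugar in both recipes, most of the dissolvers could be sitting among my negatives.

So my first move is to take the sugar away. I will pour asparagine minimal agar with 2 g/l CaCO₃ and no glucose, plus a companion set differing only by 5 g/l glucose, since a few strains may depend on it. Everything goes on both for four weeks at 28°C, alongside sterile plates, with separate scores for growth and halos.

I cannot just apply a correction to the spreadsheet, as the evidence is too slim. I will see whether more strains clear exclusively without glucose or exclusively with it. Then I can give the group each medium's positive share, and the share clearing either as a floor on what the collection can do in culture.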